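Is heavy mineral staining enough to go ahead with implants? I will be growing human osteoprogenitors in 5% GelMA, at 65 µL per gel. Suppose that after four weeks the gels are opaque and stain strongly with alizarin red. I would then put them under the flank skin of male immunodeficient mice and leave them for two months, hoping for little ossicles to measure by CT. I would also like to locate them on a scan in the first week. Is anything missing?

You are missing BMP-2. Staining shows that the cells made mineral in the dish, but under mouse skin these gels lose that mineral and form no bone unless BMP-2 is added. Expect to see them for around three weeks and to see nothing after around five, although those times come from limited observation. An encouraging early scan would therefore tell you little about month two.

Here is how I would run it.

1. For your early scan, give the gels an initial three days in growth medium supplemented with 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES.

2. Change to osteogenic medium for the rest of your four weeks. One week of culture in total also works. Gels prepared this way and given BMP-2 are detectable a week after surgery, but the preculture alone does not keep them visible.

3. At implantation, load each gel with 22.5 µg BMP-2 in 40 µL fibrin glue. This is the step that decides whether you get ossicles. Tissue under the skin does not normally form bone, and BMP-2 brings in progenitors and makes them differentiate. Treat the amount as a starting value, and avoid trimming it to save money, since lower doses are untested.

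4. Scan at week 1 and again at week 8, with the same settings and threshold. Mineralized volume grows for about two months, so your endpoint suits the loaded gels well.

5. Section the explants to show the bone and marrow, which a bright CT image alone cannot establish. Expect a hybrid of human and mouse tissue, with the outer shell made by the mouse.

Go ahead with your two-month design, put BMP-2 in every gel you want to become an ossicle, and move that first scan to day 7.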